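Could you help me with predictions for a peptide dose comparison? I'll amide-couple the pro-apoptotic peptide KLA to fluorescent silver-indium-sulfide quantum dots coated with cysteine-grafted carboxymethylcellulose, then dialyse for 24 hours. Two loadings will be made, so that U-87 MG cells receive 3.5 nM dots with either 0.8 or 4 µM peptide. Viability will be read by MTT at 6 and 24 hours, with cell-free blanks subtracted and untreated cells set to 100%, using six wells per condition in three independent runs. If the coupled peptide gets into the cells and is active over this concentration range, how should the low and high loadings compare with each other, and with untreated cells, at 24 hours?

Once inside cells, KLA disrupts mitochondrial membranes and promotes apoptosis, both of which lower MTT reduction. The question is whether other differences between wells could overturn that trend.

Treated cells receive dots and coating as well as peptide, so carrier toxicity does not cancel against untreated cells. However, cadmium-free, polymer-coated dots at 3.5 nM are likely to contribute little. Nor does equal dot concentration guarantee equal uptake, because more cationic KLA makes the anionic coating less negative. This would probably favour uptake of the high loading and reinforce the trend. Reversal would require aggregation or another effect severe enough to erase a fivefold peptide advantage, which nothing here suggests.

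Cell-free blanks also miss absorbance from dots retained by cells, but at this concentration that should be tiny beside the formazan signal.

At 24 hours, the expected viability order is therefore untreated cells at 100%, then the 0.8 µM loading, then the 4 µM loading lowest. The low loading may give only a modest fall, and fivefold more peptide need not give fivefold more effect. Separation will probably be clearer than at 6 hours. Peptide-free dots at 3.5 nM would establish how much of the fall belongs to KLA itself.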